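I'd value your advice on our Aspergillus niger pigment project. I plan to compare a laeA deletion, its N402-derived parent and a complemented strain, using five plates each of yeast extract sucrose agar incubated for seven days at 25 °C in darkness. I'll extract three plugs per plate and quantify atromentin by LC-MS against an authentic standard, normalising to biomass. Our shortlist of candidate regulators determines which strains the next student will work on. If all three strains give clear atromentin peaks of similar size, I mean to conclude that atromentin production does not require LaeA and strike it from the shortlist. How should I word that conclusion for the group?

The comparison is well built for the condition it tests. The parent and complemented strain control for unrelated effects of transformation, five plates provide reasonable replication, and the three plugs count as subsamples of each plate. An authentic standard makes misidentification unlikely. Biomass normalisation deals with gross growth differences, and although altered sporulation could shift the ratio, it could not create a clear peak in a strain unable to make the compound. Yeast extract is also an implausible source of substantial atromentin.

Clear production in a verified deletion would thus show that LaeA is not absolutely required. Similar peaks would further argue against a large effect on accumulation at day seven, though a single endpoint could conceal delayed onset.

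The trouble is the step from there to the shortlist. LaeA acts with the velvet proteins to connect secondary metabolism to light, nutrition and development, and its influence on a given product can change with the medium. Yeast extract sucrose is very rich and strongly favours secondary metabolism, so it could drive the pathway by routes that bypass LaeA. The same deletion might lose most of its atromentin on a leaner medium. More replicates would not address this, and neither would complementation, since every plate shares the same environment.

That limitation has a practical cost. Your list concerns candidate regulators, and a regulator need not be essential everywhere. Removing LaeA would turn one conditional negative into a decision the next student is unlikely to revisit.

Tell the group: "LaeA was not required for atromentin production on yeast extract sucrose agar after seven days at 25 °C in darkness; its role under other conditions is untested." Keep it on the shortlist, marked as negative under that condition. I would be confident in this narrow conclusion. Dependence on another medium is unproven, but is too plausible a risk to justify striking it.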